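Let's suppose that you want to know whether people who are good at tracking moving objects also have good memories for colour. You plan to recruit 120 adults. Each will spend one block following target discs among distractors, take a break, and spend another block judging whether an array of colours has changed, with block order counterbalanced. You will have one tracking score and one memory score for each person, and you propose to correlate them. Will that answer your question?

The usual way to study these two tasks jointly is to put tracking inside the memory delay and collect both answers, and its flaw is that an unchanged tracking score says little about independence. Memory drops in that arrangement, while tracking often holds steady. Yet both drop when the tasks begin together, are probed together, and are followed by just one randomly selected question. So that is the design you would use to ask whether they interfere with each other.

Now look at what your volunteers will be doing. During the tracking block, they have no colours to hold. During the colour block, they have nothing to track. Neither task ever runs during the other, and you are not estimating the cost of combining them. You are asking whether a person who scores well on one tends to score well on the other, and separate blocks give you exactly those scores.

So go ahead with your plan. Compute each person's two scores, plot one against the other, and report the correlation with its confidence interval.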